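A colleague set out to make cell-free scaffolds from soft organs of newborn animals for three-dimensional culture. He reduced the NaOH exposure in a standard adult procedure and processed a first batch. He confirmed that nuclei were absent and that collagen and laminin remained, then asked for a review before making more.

Very young matrix appears to rely on its cells for support, so it can keep its proteins yet collapse during even mild extraction. His checks would miss that.

He should begin the next batch by crosslinking intact tissue, swirling it in fresh 5 mM EDC carbodiimide (0.1 M MES, pH 4.7) for 5 minutes at room temperature and then rinsing. Cells can still be removed and new ones seeded. Because this is established only qualitatively in mouse pancreas, he should compare both batches with native tissue for open lobules and continuous basement membranes.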